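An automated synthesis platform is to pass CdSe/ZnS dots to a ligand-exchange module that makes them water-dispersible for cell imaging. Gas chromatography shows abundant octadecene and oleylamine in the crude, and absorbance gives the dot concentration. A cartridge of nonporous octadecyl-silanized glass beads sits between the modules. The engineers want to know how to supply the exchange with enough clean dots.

The dots reaching the exchange are those the cartridge first retained, and retention comes from dot-bearing oil wetting the beads. Ethanol loading leaves less oil and yields precipitates that do not stick alone. Therefore, condition and load with methanol, which keeps the oil separate. Wash with 2 VE of methanol, where VE is the volume eluting 99.5% of a dye pulse. Because ethanol extracts the film more strongly, apply it only afterward, for about 0.5 VE, stopping if fluorescence escapes. Then elute with hexane to supply the exchange.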